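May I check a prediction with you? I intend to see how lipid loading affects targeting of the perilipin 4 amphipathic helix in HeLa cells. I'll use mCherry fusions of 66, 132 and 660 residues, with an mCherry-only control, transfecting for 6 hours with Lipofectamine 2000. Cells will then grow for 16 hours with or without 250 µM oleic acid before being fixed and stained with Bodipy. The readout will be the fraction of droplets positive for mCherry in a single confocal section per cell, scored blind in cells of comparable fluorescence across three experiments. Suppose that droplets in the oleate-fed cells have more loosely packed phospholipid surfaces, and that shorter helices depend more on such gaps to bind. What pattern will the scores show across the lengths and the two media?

I start from the binding. A longer helix makes more contacts with the droplet, so it can hold on even where packing gaps are scarce. A short one has fewer contacts and, on your assumption, gains most when the surface loosens. Since each fusion carries one mCherry, comparable fluorescence means roughly comparable molar concentrations.

Scoring rings works best on large, well-separated droplets like those of fat cells, and I wonder whether HeLa cells meet that requirement. Without oleate their droplets are few and small, so a faint coat is harder to distinguish from cytosolic signal. Larger droplets could therefore raise the scores somewhat by themselves. Strong coating should still show as a bright spot, however, and the mCherry control establishes the background in each medium. This could exaggerate the oleate response of a weak binder, but is unlikely to reverse the pattern. The staining also relies on the surface surviving fixation, which it should with formaldehyde and no alcohol or detergent.

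I also wonder whether the fusions could change the droplets being counted, since a helix coat can stabilize small ones. To overturn the ranking, a construct would have to generate a large unlabelled population or selectively remove labelled droplets. That seems unlikely after overnight expression at matched levels, particularly when oleate is the main driver of droplet growth. The Bodipy images will reveal any large shift in size or number.

I expect the labelled fraction to rise with length, with the clearest separation in unsupplemented medium. The 660-residue fusion should score high in both media and change little. The 132-residue fusion should score lower without oleate and rise clearly with it. The 66-residue fusion should be lowest and most dependent on oleate, although its absolute gain may be small if it still binds too weakly to score. Oleate should thus narrow the gap between the shorter helices and the longest, while mCherry alone stays near zero.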